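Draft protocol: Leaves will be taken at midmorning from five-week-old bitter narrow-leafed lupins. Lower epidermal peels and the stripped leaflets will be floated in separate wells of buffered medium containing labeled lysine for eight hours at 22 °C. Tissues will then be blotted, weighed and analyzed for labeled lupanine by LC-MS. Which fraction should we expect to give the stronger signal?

Comments: The draft asks a piece of an organ to carry on alone for hours. Whatever such a piece contains at the end reflects how well it tolerated separation as well as how much it made, so an active tissue can look idle.

Here the vulnerable piece is the peel. In this species it loses nearly all its alkaloids within six hours in medium, whether through death, metabolism or export is unknown. Expect little signal from it. The stripped leaflets will probably rank higher, and you would dismiss a major producer. Label the leaf whole and peel only at harvest:

1. Feed 5 mM ¹³C₆,¹⁵N₂-L-lysine in water continuously through the cut petiole, giving controls unlabeled lysine.
2. Take at least three leaves each at 0, 6, 10, 18 and 24 hours, since the product spreads with time.
3. Peel, and immediately freeze both fractions separately in liquid nitrogen.
4. Compare labeled lupanine per unit mass and percent labeling. Measure labeled lysine to see whether delivery explains any lead.
5. Confirm the source by biosynthetic gene expression in fresh tissues, because feeding cannot exclude rapid import.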